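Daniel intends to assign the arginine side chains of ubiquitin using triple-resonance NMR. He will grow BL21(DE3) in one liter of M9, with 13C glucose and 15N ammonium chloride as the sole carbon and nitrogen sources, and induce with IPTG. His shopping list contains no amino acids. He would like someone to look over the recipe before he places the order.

Arginine dose matters when labeled arginine is fed to cells that also make their own unlabeled supply. For ubiquitin in this strain, that calls for starting at 80–120 mg/L and checking incorporation, as low doses label poorly and results differ across labs. Daniel's cells, however, get all their carbon and nitrogen from labeled ingredients. Every arginine they synthesize is therefore already labeled, along with the rest of the protein. Buying it separately would add expense for no benefit. His recipe is right, and he should order it as written.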